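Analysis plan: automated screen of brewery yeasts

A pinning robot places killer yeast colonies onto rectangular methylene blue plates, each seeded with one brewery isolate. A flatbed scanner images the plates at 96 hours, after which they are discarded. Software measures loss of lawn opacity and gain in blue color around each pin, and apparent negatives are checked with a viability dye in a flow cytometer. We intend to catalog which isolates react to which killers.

The software looks only for lawn that becomes thinner or bluer, so a ring that becomes thicker and whiter scores zero. Such halos can appear late and contain living, elongated cells, which the viability dye would also pass.

We will therefore stop discarding plates at 96 hours and record increased opacity separately. Halo timing and prevalence are poorly known, so a known halo-forming pair will determine the last scan. If none is available, we will provisionally scan every second day for fourteen days.

Each array will include matched cured producers, confirmed to have lost both satellite RNA and killing. Chromosomally encoded killers need another toxin-free control. A ring shared with the control cannot be assigned to toxin, since starvation also elongates cells.

Before accepting any negative, we will examine lawn microscopically beside the producer, beside its control and far from both. We will compare elongated-to-normal ratios from chamber counts, using a fixed shape cutoff and about ten independent replicates. Negatives without this follow-up will read "no killing detected; morphology not assessed."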